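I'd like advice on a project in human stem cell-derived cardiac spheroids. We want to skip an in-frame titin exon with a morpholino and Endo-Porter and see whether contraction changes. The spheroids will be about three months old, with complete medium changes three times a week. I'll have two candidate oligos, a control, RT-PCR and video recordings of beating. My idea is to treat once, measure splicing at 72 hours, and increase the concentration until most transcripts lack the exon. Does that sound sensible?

Reading splicing at 72 hours and titrating upward is the standard approach, but it assumes the oligo has done most of its work by then. In day 180 human retinal organoids, a morpholino against PROM1 exon 4 keeps increasing skipping for four weeks. That evidence is limited to one oligo and line, so check for the same behavior in your spheroids. If they are similarly slow, your plan could discard a good oligo or select a dose that impairs beating through toxicity.

1. Identify an active candidate in a brief screen against the control at 25 to 250 µM. Drop one that stays at background while the other works. Keep these concentrations out of the contraction experiment.

2. Start the main experiment at 10 µM morpholino with 6 µM Endo-Porter. These are retinal amounts, so treat them as a first try.

3. Dose one group weekly for four weeks. Give a second group one dose and wash it out thoroughly at 48 hours. Your complete medium changes make this comparison important, because the retinal rise after one dose may or may not depend on oligo left in the medium.

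4. Give each group an age-matched partner treated with control oligo, and feed everything alike. Track lactate dehydrogenase release against untreated spheroids.

5. Run RT-PCR on replicates at weeks 1 and 4, and record beating at both times. Hold the concentration steady even if the first result is modest.

Then let the results set your routine. If week 1 skipping is enough, harvest as soon as the contraction phenotype allows. If skipping rises despite washout, it doesn't require oligo in the medium, and you can wait and redose as needed. If only weekly treatment works, continue it, although that result won't tell you why. If neither beats control, change the design or delivery. Until you have that comparison, dose weekly and base your verdict on week 4.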